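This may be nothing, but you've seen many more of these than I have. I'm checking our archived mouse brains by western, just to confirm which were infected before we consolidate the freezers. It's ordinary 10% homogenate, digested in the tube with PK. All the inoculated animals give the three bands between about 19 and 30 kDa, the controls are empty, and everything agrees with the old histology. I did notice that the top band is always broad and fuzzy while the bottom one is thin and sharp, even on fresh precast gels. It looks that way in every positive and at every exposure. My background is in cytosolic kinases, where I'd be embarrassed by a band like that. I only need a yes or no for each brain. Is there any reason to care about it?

No, that's how PrP should look, and you can score the brains as they are.

The three bands are the same protease-resistant core carrying two, one or no N-linked glycans, from top to bottom. The glycans vary in branching and sialylation, so the top band is really many species of slightly different mobility. The bottom one has no glycans and runs tightly. Cytosolic kinases don't carry these sugars, which is why you're used to sharper bands, and fresh gels won't change it.

With the expected pattern in every inoculated animal, empty controls and matching histology, you have your yes or no. Save an uncropped image with the animal IDs alongside the freezer inventory, and go ahead with the consolidation.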